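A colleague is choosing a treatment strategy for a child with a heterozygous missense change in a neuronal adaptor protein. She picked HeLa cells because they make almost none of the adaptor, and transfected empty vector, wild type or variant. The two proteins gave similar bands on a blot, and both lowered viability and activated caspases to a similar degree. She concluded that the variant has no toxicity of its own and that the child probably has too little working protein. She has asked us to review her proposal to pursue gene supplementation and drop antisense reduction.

The choice of therapy rests on a comparison that cannot yet support it. Wild type killed the cells too, and that needs explaining. HeLa may express a paralog that already does the adaptor's job. Added wild type could then push total activity to a harmful level and look as bad as a variant that is toxic in its own right. Supplementation would leave such a variant in place.

I recommend repeating the comparison with and without the paralog.

1. Identify paralogs that share the adaptor's function or bind it. Measure them in HeLa and, if possible, neurons. Target those abundant in HeLa, and skip knockdown if none is appreciably expressed.
2. Cross control and paralog siRNA with vector, wild type and variant, giving six conditions.
3. Plate at about 70% confluence and deliver 7.5 nM siRNA with RNAiMAX the next day. Adjust this starting dose so that depleted vector cells stay healthy.
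4. After 24 hours, transfect plasmid at 1 µg/mL with Lipofectamine 2000. Leave it overnight and allow 24 hours of recovery.
5. Read viability and caspase activity. Blot parallel wells for depletion and matched expression.
6. Divide each reading by that of vector given the same siRNA. Test the construct-by-siRNA interaction across independent experiments, and repeat with a second siRNA.

The deciding pattern is wild type returning to baseline while the variant stays toxic. That supports a toxic gain of function, since an inactive protein should resemble vector. If both still kill, check depletion and titrate expression before interpreting anything.

Evidence for this masking is narrow and its mechanism is unproven, so it may not apply to her adaptor. She should nevertheless keep antisense open until she has compared the child's cells with corrected controls and tested whether lowering the variant rescues them.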